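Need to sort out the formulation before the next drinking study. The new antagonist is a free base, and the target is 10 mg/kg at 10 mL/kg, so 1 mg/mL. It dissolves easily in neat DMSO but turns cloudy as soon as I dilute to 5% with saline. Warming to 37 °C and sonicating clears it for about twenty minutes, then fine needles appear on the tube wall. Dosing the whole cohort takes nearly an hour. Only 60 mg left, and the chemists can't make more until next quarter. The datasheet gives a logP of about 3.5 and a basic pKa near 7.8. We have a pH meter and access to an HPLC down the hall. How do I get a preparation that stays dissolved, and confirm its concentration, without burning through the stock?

I'd make the salt in situ and drop the DMSO. With a pKa of 7.8, the compound is over 99% ionised at pH 5, and your needles are probably free base. Wet 1 mg with 1.05 equivalents of 0.1 M HCl (about 26 µL if the molecular weight is 400), then bring it to 1 mL with 5% dextrose, aiming for pH 4.5 to 5. Avoid PBS, which raises the pH, and saline, which can suppress hydrochloride solubility.

Alongside it, try 1 mg acidified the same way in 20% hydroxypropyl-beta-cyclodextrin in water. This is the better choice if the simple salt clouds, or precipitates when mixed with pH 7.4 buffer. If both fail and dosing is oral, use a well-stirred suspension in 0.5% methylcellulose.

Hold both at room temperature and sample at zero, two and four hours. Centrifuge, dilute the supernatant twentyfold in mobile phase, and run it against standards from a separately weighed 1 mg dissolved in DMSO. Accept 90 to 110% of target with no decline or new peaks. Recheck a tube seeded with a few of your needles, since that exposes supersaturation.

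This uses about 3 mg. Prepare the winner fresh, sterile filter it if injecting, and assay after filtration. Give controls the same vehicle at matched pH, checking first that it doesn't alter drinking.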